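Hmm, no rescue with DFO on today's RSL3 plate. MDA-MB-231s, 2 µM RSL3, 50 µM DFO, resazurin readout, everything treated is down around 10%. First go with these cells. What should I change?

My best bet is that 2 µM RSL3 is too much for DFO to hold back. MDA-MB-231s are very sensitive, often dying at around 100 nM or below, and DFO enters cells slowly, so it can lose the race if you add both together. Lower the RSL3 and give the DFO a head start.

For the next plate, seed about 5,000 cells per well in 96-well format and let them attach overnight. Run threefold RSL3 dilutions from 2 µM down to about 3 nM, alone, with 50 µM DFO, and with 1 µM ferrostatin-1. Pretreat with DFO for 4 to 6 hours, keep it in during treatment, and read about 18 hours after adding RSL3. Include vehicle, DFO-only and cell-free wells, with matched DMSO.

That plate separates the likely causes:

- If DFO rescues at lower RSL3 doses, the problem was dose or timing. Work at the lowest dose that kills about 80%.
- If DFO alone lowers the signal, it is slowing growth and metabolism, which resazurin cannot distinguish from death. Shorten the exposure and normalize to the DFO-only wells. If today's 10% included DFO-only wells, start here and check your dilution and solvent.
- If ferrostatin rescues but DFO never does, suspect the DFO stock. Make it fresh in water, since solutions keep poorly, and try 100 µM.
- If ferrostatin fails only at the top doses, you are probably seeing off-target RSL3 toxicity. If it fails throughout, check both stocks and your final DMSO concentration.

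Look at the wells before adding resazurin. Attached, intact cells with a low signal suggest that the assay is hiding a rescue, which SYTOX Green or propidium iodide will reveal. Keep seeding consistent too, because denser cultures resist ferroptosis.

If fresh DFO still fails where ferrostatin works, try 100 µM deferiprone, which gets into cells faster.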